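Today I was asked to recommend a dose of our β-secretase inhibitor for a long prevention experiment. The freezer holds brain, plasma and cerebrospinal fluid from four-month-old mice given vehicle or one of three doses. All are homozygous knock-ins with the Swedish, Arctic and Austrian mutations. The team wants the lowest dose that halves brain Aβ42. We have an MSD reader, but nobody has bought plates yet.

To see a halving, I need to quantify well below an already low baseline. Otherwise the treated groups will all sit at the assay floor and look alike. The dose decision therefore rests on the kit.

My reflex is to order 6E10, since Arctic falls inside the 4G8 epitope. But an altered epitope may still bind, and background, accessibility and the peptide forms present count too. For brain like ours, 4G8 is said to be the more sensitive panel. That is one laboratory's word, with no known margin, so I will ask for both. If I get only one, it will be 4G8.

I will homogenize the brains in Tris-buffered saline, centrifuge for an hour at 100,000 g, save the soluble fraction, and give the pellets three hours in 5 M guanidine. Then I will make vehicle and top-dose pools and put identical aliquots on both panels.

My titrations will start from undiluted soluble fraction, guanidine extract at 1:20, plasma at 1:4 and cerebrospinal fluid near 1:25. At 1:20 there is still 250 mM guanidine, so those standards get the same. Looking at Aβ40 and Aβ42 individually, I will take the panel that tolerates the most dilution while staying quantifiable, linear and acceptable on spike recovery. Only then will I run individual animals.

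That panel might still read Arctic peptide low. Since every mouse is homozygous, the same factor should multiply treated and vehicle readings and drop out when I divide them. I could not assume this in heterozygotes, and an absolute comparison with wild types would need matching synthetic calibrators.

I will recommend the lowest dose with a treated-to-vehicle brain Aβ42 ratio of 0.5 or less, stating the fraction and the uncertainty. Concentrations will be marked as relative to kit standards, with Aβ42/Aβ40 beside them.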